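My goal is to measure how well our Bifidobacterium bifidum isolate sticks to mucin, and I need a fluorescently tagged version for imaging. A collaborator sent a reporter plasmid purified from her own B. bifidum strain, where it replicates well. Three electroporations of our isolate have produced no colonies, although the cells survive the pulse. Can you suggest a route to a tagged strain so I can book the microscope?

Remake the reporter in dam⁻ dcm⁻ E. coli after verifying it in a cloning strain, and electroporate 0.5–1.5 µg. Your collaborator's strain may methylate different sites from yours, and such DNA can fare worse than unmethylated plasmid, even within one species. Prefer a bifidobacterial donor only if it is your isolate's own restriction-deficient derivative with intact methylation, or is demonstrably compatible. This diagnosis is unproven, so run equal amounts of old and new DNA in triplicate with no-DNA controls. If both fail, consider remaining restriction and replicon compatibility. Book imaging once transformants are confirmed.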